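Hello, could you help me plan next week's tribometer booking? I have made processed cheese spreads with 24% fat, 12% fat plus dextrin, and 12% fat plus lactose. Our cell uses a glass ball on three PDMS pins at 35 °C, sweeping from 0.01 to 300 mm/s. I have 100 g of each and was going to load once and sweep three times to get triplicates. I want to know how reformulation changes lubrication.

Make your triplicates three separate loadings of fresh spread. Rest each equally, skip running-in with cheese present, and sweep upward three times. For each formulation, average only the first sweeps to obtain its representative Stribeck curve.

Repeated sliding appears to destabilise the emulsion and leave lubricating fat behind. Your full-fat and lactose spreads may lose more friction than the dextrin one, so your original plan could obscure the reformulation effect.

Present the second-sweep and third-sweep means individually as evidence about shear stability. Since breakdown is deduced from curve shapes, compare used and unused cheese under a microscope.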